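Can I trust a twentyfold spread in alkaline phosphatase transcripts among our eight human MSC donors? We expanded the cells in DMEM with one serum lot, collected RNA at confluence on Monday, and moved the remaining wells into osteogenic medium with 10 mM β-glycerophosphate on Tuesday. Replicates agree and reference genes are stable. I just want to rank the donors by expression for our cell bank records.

Free phosphate can shift osteoblast transcripts, and cells fed β-glycerophosphate release it at rates that vary by donor and culture age. That confounds comparisons made during induction. Your RNA was collected a day before the supplement arrived, so this cannot explain your spread.

Go ahead with ordinary relative quantification. Subtract the mean reference Ct from each target Ct, rank donors with the lowest difference first, and record it as baseline expression. If you later compare induced cultures, consider 3 mM sodium phosphate, checking spent medium yourself because labs' findings vary.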